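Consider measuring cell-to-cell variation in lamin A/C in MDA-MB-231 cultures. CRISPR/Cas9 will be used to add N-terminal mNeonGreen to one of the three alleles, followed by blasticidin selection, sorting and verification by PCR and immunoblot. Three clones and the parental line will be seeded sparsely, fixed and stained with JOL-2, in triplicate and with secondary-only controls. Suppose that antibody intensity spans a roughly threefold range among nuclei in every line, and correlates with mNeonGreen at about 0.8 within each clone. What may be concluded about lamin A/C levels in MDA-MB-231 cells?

Antibody intensity alone could vary because of permeabilisation or epitope accessibility, particularly as JOL-2 recognises the Ig-fold region. The mNeonGreen signal needs neither antibody penetration nor an exposed epitope. If staining differences produced most of the threefold spread, the two signals would correlate poorly. A correlation of 0.8, or about 64% shared variance, argues against that. The remainder can reasonably include staining noise and fluctuations of the one tagged allele relative to the other two.

Errors shared by both channels would not be exposed by this comparison, however. Focus, uneven illumination and nuclear flattening affect both signals together. In sparse cultures imaged with ordinary care, these might contribute a few tens of percent, well short of threefold. Nuclear growth through the cell cycle could contribute up to roughly twofold in integrated intensity, though much less in mean intensity. That would be a real difference in protein amount, but comparison with nuclear area and DNA content is needed before calling it a difference in lamina density.

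Tagging or selection might also create variability, for example by altering the stability of the fusion protein. The untagged parental line shows the same spread, however, as do all three clones, which makes an editing artefact unlikely.

The reasonable conclusion is that lamin A/C levels really do differ among individual MDA-MB-231 cells, over something approaching the measured threefold range, and that both JOL-2 and the tagged allele report those differences usefully under sparse conditions. Because the spread reappears within clones, it is regenerated during growth from a single cell and is not simply a mixture of stable, pre-existing sublines. The data do not establish its cause, how long an individual cell stays high or low, or whether it has functional consequences. Live imaging of the tagged clones could address that persistence.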